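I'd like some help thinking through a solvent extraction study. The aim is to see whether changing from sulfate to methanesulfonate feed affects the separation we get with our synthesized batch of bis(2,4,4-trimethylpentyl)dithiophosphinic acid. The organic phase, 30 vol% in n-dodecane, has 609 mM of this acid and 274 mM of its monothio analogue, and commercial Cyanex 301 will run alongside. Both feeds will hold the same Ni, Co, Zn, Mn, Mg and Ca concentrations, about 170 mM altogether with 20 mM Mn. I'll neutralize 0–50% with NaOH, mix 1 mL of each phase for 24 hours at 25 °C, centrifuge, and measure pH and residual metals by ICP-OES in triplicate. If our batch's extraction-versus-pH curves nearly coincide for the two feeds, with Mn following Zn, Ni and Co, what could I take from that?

You could conclude that replacing sulfate with methanesulfonate has little effect on the separation your batch gives under these conditions. Zn, Ni and Co extract ahead of Mn in either medium, and the pH window for separating them should carry over from one feed to the other.

That makes chemical sense. These acids extract by cation exchange, releasing roughly two protons for each divalent metal ion, so the feed anion normally stays in the water. It acts mainly through aqueous complexation and activity effects. Sulfate pairs with these metals somewhat more strongly than methanesulfonate does, but fairly similarly across the series, so a small common shift is more likely than a new order. Plotting against measured equilibrium pH also accounts for sulfate's buffering at low pH. The order itself is as expected, since sulfur donors favour Zn, Ni and Co over the harder Mn, Mg and Ca ions.

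The monothio analogue deserves a thought, as it makes up about 31% of the extractant and is plentiful relative to 20 mM Mn. Its oxygen donor could well help Mn extract at a lower pH than it would with the pure dithio acid. But both feeds meet the same organic phase, and your question concerns that batch. Any such assistance is already part of both sets of curves, and if it depended appreciably on the anion, they would separate. It would matter for assigning the Mn selectivity to the pure compound, but it leaves your feed comparison intact.

I would report the pH at half extraction for each metal that reaches it, with triplicate uncertainties, and the gap between Mn and the last of the three earlier metals in each feed. The Cyanex 301 series will show whether the commercial reagent is equally indifferent to the change of anion.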